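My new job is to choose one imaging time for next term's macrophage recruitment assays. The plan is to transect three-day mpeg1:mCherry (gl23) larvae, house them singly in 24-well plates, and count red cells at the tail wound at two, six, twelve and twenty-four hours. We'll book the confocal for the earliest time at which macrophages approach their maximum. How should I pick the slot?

The whole curve hangs on one label staying exclusive while the mix of cells changes. If a second population shares the label, its arrival gets written into the first one's history. I remember this from cold-exposed mouse brown fat, where dendritic cells carry the macrophage marker F4/80 and probably supply most of what looks like macrophage division.

What else floods into my wound? Neutrophils do, peaking at around six hours, and gl23 is known to label some of them. They will raise my six-hour point, so I could book a whole term at a time when macrophages are still arriving.

Red counts alone overestimate macrophages here. Alongside mpx:GFP (i114), roughly 14% of all labelled cells are double-positive at six hours, versus roughly 2% with the colour-swapped pair. I can't assume either figure at other times.

So I'll run the time course in gl23/i114 larvae, going through both channels slice by slice. Wherever both colours fill one outline, I'll record a neutrophil, while red cells holding green specks remain macrophages. I'll note the overlap at each time and choose the slot from the macrophage curve that remains.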